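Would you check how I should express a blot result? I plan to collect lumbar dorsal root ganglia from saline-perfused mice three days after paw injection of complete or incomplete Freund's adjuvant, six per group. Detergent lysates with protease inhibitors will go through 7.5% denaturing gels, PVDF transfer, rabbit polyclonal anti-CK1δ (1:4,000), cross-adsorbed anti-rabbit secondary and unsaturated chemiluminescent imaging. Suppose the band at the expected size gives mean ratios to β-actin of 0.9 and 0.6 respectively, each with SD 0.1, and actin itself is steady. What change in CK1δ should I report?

With actin steady and the exposure unsaturated, the normalized ratios can be compared directly: 0.9 divided by 0.6 is 1.5. Assigning that change to CK1δ depends on whether anything else contributes appreciably to a band at roughly 47 kDa.

One candidate is mouse IgG heavy chain, which runs near 50 kDa and could be more abundant in ganglia after inflammation. To explain the difference, it would have to supply a third of the signal in the complete adjuvant group. Saline perfusion removes most blood-borne IgG, and a cross-adsorbed anti-rabbit secondary should barely recognize what remains in the tissue, so a contribution of that size is unlikely.

Another is CK1ε, which has almost the same mass and a very similar kinase domain. However, antibodies intended to distinguish these isoforms are generally raised against their divergent C-terminal regions, and being polyclonal does not itself imply cross-reactivity. The stated immunogen is worth a glance, but nothing here suggests the substantial recognition of CK1ε needed to change the interpretation.

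For six mice per group with SD 0.1, the difference of 0.30 has a standard error of about 0.058 and a 95% confidence interval of about 0.17 to 0.43. The corresponding interval for the fold change is roughly 1.25 to 1.8.

The result should be reported as an approximately 50% increase, or 1.5-fold, in actin-normalized CK1δ protein in lumbar dorsal root ganglia three days after complete versus incomplete Freund's adjuvant (0.9 ± 0.1 versus 0.6 ± 0.1, mean ± SD, six per group). The wording should name incomplete adjuvant as the comparator and refer to protein abundance, since the blot does not measure kinase activity.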